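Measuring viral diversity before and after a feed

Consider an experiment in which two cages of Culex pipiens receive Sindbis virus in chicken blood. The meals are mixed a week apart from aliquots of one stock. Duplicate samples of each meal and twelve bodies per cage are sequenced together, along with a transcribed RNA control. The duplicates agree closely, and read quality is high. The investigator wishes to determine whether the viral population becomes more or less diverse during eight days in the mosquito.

Before a meal serves as the baseline, its substitution spectrum must be compared with those of the other meal and the bodies. Guanine may become oxidized in blood and pair with adenine during reverse transcription, producing false G>U calls. No acoustic shearing is needed. The resulting cDNA is read accurately, so quality scores stay high, and duplicates agree because the whole batch shares the damage. Input diversity can appear several times too large, concealing any gain in the mosquito.

Begin by downsampling to matched depth and calling each sample separately, with low-frequency calls retained. The transcript provides an estimate of background error, although it says nothing about exposure to blood.

Next, sort the calls into all twelve substitution types in genome orientation, without pooling G>U and C>A. Count each type and calculate its rate:

Rate of X>Y = Y bases at consensus X sites ÷ total depth at those sites.

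The decisive step is to set these spectra side by side for both meals, the bodies and any blood-free stock. Also plot the variants by position, colored by type. Damage is likely when rare G>U calls are scattered across the genome and enriched only in meals. If every library has the excess, investigate a common source such as library preparation. If the spectra are comparable, skip the correction.

For an affected meal, substitute an unaffected one from the same stock, or sequence the stock. Where neither is possible, remove G>U calls in the frequency range showing the excess from both meals and bodies. Label them uncertain, because some may be real.

Finally, compute diversity with and without G>U in every sample, including raw-count metrics. Per-site nucleotide diversity is approximately 1 − Σp² over allele frequencies p. Ask whether the meals agree better and whether they still differ from the bodies.

These corrections are precautions based on sparse evidence, and oxidation remains the presumed cause. Apply them only when the spectra warrant it.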